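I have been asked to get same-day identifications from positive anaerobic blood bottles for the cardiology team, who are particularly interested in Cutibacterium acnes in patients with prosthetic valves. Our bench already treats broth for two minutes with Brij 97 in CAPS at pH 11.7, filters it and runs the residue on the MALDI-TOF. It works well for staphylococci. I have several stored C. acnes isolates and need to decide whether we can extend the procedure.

My instinct is that a thick Gram-positive wall should survive, but wall type does not reliably predict buffer tolerance. This buffer reportedly lyses C. acnes, which is then lost during filtration. Extra formic acid cannot extract cells that are gone. The evidence is thin and laboratories differ, so I need to test our own isolates.

First I will confirm that their colonies identify, which rules out the database. Then I will seed bottles containing blood and process them as usual, with E. coli as a positive control.

If C. acnes keeps failing, I will split a blood-free suspension equally, give one half buffer and the other saline for two minutes, filter both and compare spectra. Relative recovery is cells retained after buffer divided by cells retained after saline. I must count by microscopy, since dead but intact cells still identify.

Failure with buffer alone would mean changing the chemistry, because longer exposure cannot help. Milder lysis or detergent-free centrifugation would need validation. Meanwhile, cardiology gets colony identifications from anaerobic subculture of untreated broth.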